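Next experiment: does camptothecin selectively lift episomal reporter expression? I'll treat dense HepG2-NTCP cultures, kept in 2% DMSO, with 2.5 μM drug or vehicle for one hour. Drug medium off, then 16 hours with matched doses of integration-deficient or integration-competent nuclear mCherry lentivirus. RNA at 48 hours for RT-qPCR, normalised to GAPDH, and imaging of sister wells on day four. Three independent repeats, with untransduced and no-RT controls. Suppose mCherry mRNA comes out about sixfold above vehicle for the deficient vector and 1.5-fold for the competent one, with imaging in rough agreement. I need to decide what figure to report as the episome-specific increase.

I'll report an episome-selective increase of about fourfold, which is the sixfold response of the deficient vector divided by the 1.5-fold response of the competent one. Both original figures should appear beside it.

Could camptothecin simply be raising transcription everywhere? To explain this result, a general effect would have to favour one vector fourfold despite the same reporter, cells and drug pulse. A uniform rise would largely disappear on normalising to GAPDH, and any shift in GAPDH itself would affect both vectors and cancel in the ratio. Shared effects on vector entry or reporter transcription cancel in the same way. Camptothecin also tends to inhibit transcription while present, and the imaging agrees without depending on a reference gene. A general boost therefore cannot account for the difference.

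The competent vector still leaves some unintegrated DNA at 48 hours, which may contribute to its 1.5-fold rise. That would make fourfold somewhat conservative, without changing the interpretation.

I'll calculate the ratio within each of the three repeats, then give the geometric mean and a confidence interval calculated on the log scale. The wording will be: "Camptothecin increased mCherry mRNA about sixfold from the integration-deficient vector and 1.5-fold from the integration-competent vector, an approximately fourfold selective enhancement."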